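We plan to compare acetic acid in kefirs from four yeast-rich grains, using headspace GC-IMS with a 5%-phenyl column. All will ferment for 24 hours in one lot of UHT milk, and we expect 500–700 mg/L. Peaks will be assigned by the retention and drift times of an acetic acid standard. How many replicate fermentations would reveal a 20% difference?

Variation in the milk would be the usual concern, but your single lot takes care of that. I'm more interested in your naming a signal after trying only one candidate. Anything else that lands in the same place inherits the name, even when the intended compound gives no signal, and replication only makes that error more precise.

Your kefirs are likely to contain ethyl acetate and diacetyl, which together can imitate three acetic acid peaks. The acid itself can go undetected even at 700 mg/L. You could therefore rank the grains by aroma compounds and report the ranking as acid production.

Some labs resolve all three on this column type, for unknown reasons, so check yours before counting replicates. Run the acid, ethyl acetate, diacetyl and ethanol separately. Then run a similar fermented milk with little yeast activity and at least as much acid by independent assay. If the peaks are missing there, acid is unlikely to explain them in kefir. Should diacetyl overlap the acid, try a polar column or a drift tube near 120 °C, and rerun the standards. Unless these checks support the assignment, measure the acid by the separate assay, and calculate your replicates from the variation it shows between pilot fermentations.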